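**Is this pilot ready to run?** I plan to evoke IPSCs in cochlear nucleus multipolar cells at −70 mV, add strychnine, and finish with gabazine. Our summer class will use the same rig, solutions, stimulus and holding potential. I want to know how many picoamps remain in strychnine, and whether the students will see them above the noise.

**Best answer**

You're viewing two components under one condition, which can make whichever is disadvantaged there look unimportant. GABA-A and glycine currents can reverse 10–15 mV apart, well below the calculated chloride reversal, so a substantial GABA conductance may pass little current at −70 mV. Reports conflict and the cause is unsettled, so anyone estimating conductance shares should check both current-voltage curves and compare slopes.

That error arises only when you treat current as a measure of conductance, or carry the result to another voltage. You want the current itself, under exactly the conditions your students will use. If weak driving force shrinks it for you, it will shrink it for them too.

Run the pilot as written, and compare the gabazine-sensitive remainder at −70 mV with your baseline noise.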